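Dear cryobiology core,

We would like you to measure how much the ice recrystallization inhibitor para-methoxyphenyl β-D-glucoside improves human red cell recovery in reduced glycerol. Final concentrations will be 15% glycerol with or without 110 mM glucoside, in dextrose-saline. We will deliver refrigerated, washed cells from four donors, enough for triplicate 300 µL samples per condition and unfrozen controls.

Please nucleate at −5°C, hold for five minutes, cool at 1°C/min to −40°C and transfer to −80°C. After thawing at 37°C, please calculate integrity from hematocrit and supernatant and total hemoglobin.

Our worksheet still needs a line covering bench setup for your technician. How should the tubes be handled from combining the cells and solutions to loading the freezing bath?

The cells will arrive refrigerated and end up in a cold bath, so the natural thing for our technician to do is keep them on ice in between. I doubt that helps. Washed red cells tolerate a short spell at room temperature well, especially with dextrose present, and this interval is when the glycerol has to get inside them.

Fifteen percent glycerol is roughly two molar. Water leaves first, and the cells regain their volume as glycerol follows. Human red cells admit glycerol quickly, but cold slows its entry, so ice would prolong the shrunken state. I would not rely on the five minutes at −5°C to finish the job, since ice formation is already concentrating the outside solution by then.

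The glucoside makes me more cautious. At 110 mM it adds appreciable osmotic load to only one arm, and I would expect any entry into the cells to be slower than that of glycerol and sensitive to temperature. I do not know how much enters or whether its benefit depends on that. Tubes left for different times could thus freeze with different cell volumes and internal concentrations, and we might credit the difference to recrystallization inhibition.

Would warming to 37°C or waiting an hour be better? Glycerol should need neither, and both increase exposure to the additive. Direct lysis from a brief incubation worries me little, because your unfrozen controls will reveal it. Nor do I see a need for prechilling, as 300 µL cools quickly in the bath and deliberate nucleation fixes when freezing begins. I am confident about room temperature, while ten minutes is my judgment of a comfortable margin for glycerol rather than a known optimum.

For the worksheet I would write: “Bring cells and solutions to room temperature, 20 to 23°C. Add the solution gradually with gentle mixing and hold for ten minutes at room temperature, not on ice. Resuspend gently, load into the −5°C bath and allow the samples to reach bath temperature before nucleating. Stagger additions so that every tube, including the unfrozen controls, receives the same bench time.”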